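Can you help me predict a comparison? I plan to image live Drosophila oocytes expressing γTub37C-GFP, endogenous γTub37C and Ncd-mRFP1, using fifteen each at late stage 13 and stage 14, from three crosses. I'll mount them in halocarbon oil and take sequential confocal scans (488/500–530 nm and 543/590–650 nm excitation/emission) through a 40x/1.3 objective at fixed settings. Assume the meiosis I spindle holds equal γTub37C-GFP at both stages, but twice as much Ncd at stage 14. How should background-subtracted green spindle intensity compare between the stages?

In a sequential scan, the green image is collected while only the 488 nm line is on, and only light between 500 and 530 nm is counted. For the doubled Ncd to brighten that image, mRFP1 would have to both absorb at 488 nm and emit within that window. It absorbs weakly there, but its emission peaks near 607 nm and is negligible below about 550 nm. Spectral spillover between this pair runs mainly the other way, from GFP's long emission tail towards the red, and sequential scanning deals with that. Doubling a negligible red contribution will therefore leave your green measurement effectively unchanged.

Background-subtracted green spindle intensity should be about the same at both stages, giving a stage 14 to late stage 13 ratio near 1, while the red signal roughly doubles. Individual oocytes will scatter with spindle depth and expression level, so expect overlapping green distributions for your two groups of fifteen, with no consistent stage difference across the three crosses.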